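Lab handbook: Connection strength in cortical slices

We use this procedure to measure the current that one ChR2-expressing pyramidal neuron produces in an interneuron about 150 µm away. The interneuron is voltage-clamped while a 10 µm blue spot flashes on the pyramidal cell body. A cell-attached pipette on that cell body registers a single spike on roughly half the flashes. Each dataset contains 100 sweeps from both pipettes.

1. Note where the light lands. Barely effective flashes on terminals can evoke late, jittery, miniature-sized currents, requiring a small spot and measurement on each terminal's recruitment plateau. Here the soma fires and sends a full spike to unlit terminals, so keep the present power.
2. Align sweeps to the spike and discard those without one, because they do not test the synapse.
3. Average the successes for unitary amplitude, counting release failures separately.
4. If you ever target terminals, check amplitude against pulse energy, because reports of that distortion are inconsistent.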